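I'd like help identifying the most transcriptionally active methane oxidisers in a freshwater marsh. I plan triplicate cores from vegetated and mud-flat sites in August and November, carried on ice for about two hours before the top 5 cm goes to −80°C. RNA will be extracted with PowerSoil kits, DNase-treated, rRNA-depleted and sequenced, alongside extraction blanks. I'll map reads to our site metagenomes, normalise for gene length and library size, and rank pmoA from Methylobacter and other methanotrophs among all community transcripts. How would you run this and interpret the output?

The step most able to alter the profile is transport, since bacterial mRNA often turns over in minutes and coring changes oxygen and methane supply. Chilling slows both synthesis and decay, however, and intact cores retain much of their chemistry. Uniform loss cancels on normalisation. Reversing a tenfold lead would take a tenfold differential change between taxa carrying the same gene, which is unlikely in two hours on ice, although close ranks could shift.

Reference coverage also matters, because an unassembled methanotroph would appear silent. A dominant one is unlikely to be absent from site metagenomes, but pmo operons can assemble poorly, so unmapped reads should be searched against a curated pmoA database. Including mmoX and Methanoperedens-type mcrA covers oxidisers that lack pmoA.

The plan is sound to run. Keep cores sealed and handling times similar, use the RNA version of the kit, and confirm DNA removal with no-reverse-transcriptase PCR. Remove residual rRNA reads, map competitively to one dereplicated catalogue, and separate pmoA from amoA and pxmA phylogenetically. Calculate transcripts per million for each core, then report each lineage's share of pmoA and its rank among all transcripts by site and month.

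If Methylobacter consistently leads by severalfold, it is the dominant transcriber of pmoA in the top 5 cm, and a high community rank marks methane oxidation as a prominently expressed function. That reflects population size and expression together, so per-cell comparisons need matched DNA coverage, and oxidation rates need separate measurement.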